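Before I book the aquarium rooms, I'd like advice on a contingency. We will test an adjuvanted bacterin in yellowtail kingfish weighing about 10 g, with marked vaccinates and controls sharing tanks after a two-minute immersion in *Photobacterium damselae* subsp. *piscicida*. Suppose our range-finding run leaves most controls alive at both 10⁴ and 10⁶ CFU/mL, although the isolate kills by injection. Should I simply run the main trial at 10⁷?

No, that is unlikely to rescue it. Relatively high survival with an erratic dose response is what brief baths produce in intact juvenile kingfish, right up to 10⁷ CFU/mL. Injection works because it carries the organism past skin and mucus, which it crosses poorly by itself.

Amend your ethics approval to cover a tail wound. Each fish should be anesthetized, given one scalpel cut of 1–2 mm on the tail, and immersed for two minutes. Under those conditions, stronger baths kill more fish. Repeat the range-finding in cut, unvaccinated members of the same cohort.

You can keep the mixed tanks, which help separate treatment from tank effects. There is thin evidence that injury lets fish catch the infection from tankmates, so include some cut fish bathed in sterile seawater and test them for the bacterium. When reporting efficacy, explain that this route can overlook protection located in the skin.

Book the rooms for a titration in cut fish, followed by the main trial at the dose it identifies.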